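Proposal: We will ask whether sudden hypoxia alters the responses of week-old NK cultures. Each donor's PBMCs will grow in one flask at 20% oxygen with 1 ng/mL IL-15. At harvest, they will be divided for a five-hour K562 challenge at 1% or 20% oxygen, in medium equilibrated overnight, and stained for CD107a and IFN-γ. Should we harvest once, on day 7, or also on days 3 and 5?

Review: Slow loss of dissolved oxygen would be most readers' objection, but the equilibrated medium addresses it.

A lone late harvest can hide an effect that wears off. Silenced yeast DNA, for example, blocks an introduced polymerase well at two hours but poorly after continuous exposure, possibly because brief openings get exploited. Likewise, PBMCs kept at different oxygen levels show NK suppression on day 3, yet equal degranulation and reversed IFN-γ on day 7, probably in part because only the controls divide much.

For that to happen, the arms must spend days apart. Here they share a flask until the challenge, so they enter it with identical division histories. Earlier harvests would only describe younger cultures. Harvest once on day 7, include unstimulated wells at both oxygen levels, and compare each donor's background-subtracted percentages of positive NK cells.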